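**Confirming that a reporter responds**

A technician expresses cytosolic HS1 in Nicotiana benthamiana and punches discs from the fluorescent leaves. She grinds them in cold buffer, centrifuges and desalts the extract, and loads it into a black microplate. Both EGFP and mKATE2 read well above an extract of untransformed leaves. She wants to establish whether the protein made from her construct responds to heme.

The usual first choice is to add hemin, and here it is correct. Hemin becomes unreliable when intact discs are bathed in it without surfactant, since even the cytosol may not respond, probably for lack of uptake. Living leaves are better treated with 5-aminolevulinic acid to raise heme and gabaculine to lower it, which affects the cytosol, plastids and mitochondria but hardly the nucleus. Reports on leaves are mixed, so verify those responses before any tissue imaging.

This sensor, however, is already in solution, with no cuticle or membrane between it and the hemin.

Prepare a fresh hemin dilution series from nanomolar to low micromolar levels, keeping the solvent constant and including a vehicle control. Add it to both extracts and read when the signals settle. Subtract the matching untransformed blanks, then divide EGFP by mKATE2. A ratio that falls toward a plateau while mKATE2 stays comparatively steady indicates a responsive protein. Other proteins in the extract also bind hemin, so the amount added is not the free concentration.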